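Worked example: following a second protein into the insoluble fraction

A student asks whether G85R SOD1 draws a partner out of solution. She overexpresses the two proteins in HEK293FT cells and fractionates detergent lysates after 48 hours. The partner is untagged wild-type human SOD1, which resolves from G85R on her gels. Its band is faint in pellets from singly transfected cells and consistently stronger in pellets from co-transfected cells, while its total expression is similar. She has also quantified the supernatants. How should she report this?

The partner here is wild-type SOD1 with an intact dimer interface and no tag. That protein barely pellets by itself, as her single transfections confirm, so the ordinary interpretation applies.

Pellet readouts mislead when the partner becomes insoluble without help. The engineered monomer F50E/G51E does so in these cells, reaching roughly the level of A4V after two days of overexpression, even though fluorescent fusions of the human protein look soluble. Attaching YFP can also raise the insolubility of wild-type SOD1. The student's construct carries neither modification.

She should therefore divide the partner's pellet signal by its supernatant signal in each replicate, correcting for the share of each fraction loaded. She then compares this index between single and double transfections and reports the difference with its uncertainty. There is no need to redesign the construct or search for a lower expression level.

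Her conclusion is that G85R increases the detergent insolubility of wild-type SOD1 under these conditions, consistent with recruitment. As with any fractionation, whether the two occupy the same aggregates is a separate question.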